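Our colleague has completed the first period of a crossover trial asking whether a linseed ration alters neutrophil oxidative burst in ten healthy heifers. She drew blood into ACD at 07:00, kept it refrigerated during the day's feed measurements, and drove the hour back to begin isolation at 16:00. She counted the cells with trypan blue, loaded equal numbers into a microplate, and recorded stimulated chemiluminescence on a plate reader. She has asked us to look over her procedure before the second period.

The main weakness is the nine hours before isolation. Neutrophils become apoptotic in refrigerated blood regardless of which instrument later reads them, and ACD does not stop this. Burst is already likely to be reduced by six hours. A plate reader sums the light from each well, so ageing cells can look like poorly responding animals. Trypan blue misses early apoptosis, and using each heifer as her own control cannot restore lost function.

She should begin isolation by 10:00. An hour's drive, 20 minutes for packing and handover, and a 30-minute cushion leave 70 minutes for bleeding, provided someone takes the tubes back immediately. She should interleave the rations and record each delay.

The first period needs repeating on that schedule, since changing only the second would confound storage with period. Because the three-hour guide has a narrow evidence base, she should also compare immediate and three-hour duplicates in her own assay. Annexin V and propidium iodide staining will show how many preparations retain at least 80% double-negative neutrophils.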